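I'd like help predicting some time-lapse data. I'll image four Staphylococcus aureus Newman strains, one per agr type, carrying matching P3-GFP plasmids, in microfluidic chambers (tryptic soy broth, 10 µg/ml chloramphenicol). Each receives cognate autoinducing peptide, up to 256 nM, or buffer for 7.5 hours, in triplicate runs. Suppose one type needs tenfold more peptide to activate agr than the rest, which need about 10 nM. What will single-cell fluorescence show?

Fluorescence here reflects mature GFP per cell, set by P3 transcription, plasmid copy number and dilution through growth. Peptide activates AgrC, which phosphorylates AgrA, and that same AgrA pool drives both chromosomal and plasmid P3. The plasmid could still misreport if copy number differed between strains or extra promoters soaked up AgrA. With matching plasmids in one background under selection, however, these effects should be largely shared. Copy number variation mainly changes brightness and is very unlikely to create or erase a tenfold shift in dose response.

Signal could also come from autofluorescence, basal P3 activity or the cells' own peptide. Perfusion should remove most secreted peptide, and the buffer channels measure all three contributions together. A strain that did not respond at all would resemble its buffer control at every dose. If all four were equally sensitive, their curves would rise over the same concentrations, even with different maximum brightness. Neither pattern resembles the proposed difference.

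The dose ceiling could hide a sufficiently insensitive strain, but 256 nM is about 2.5 times the 100 nM required here. Taking these values as half-maximal doses and assuming Hill coefficients of one to two, that strain would reach roughly 70–90% of its maximum. Activation would be clear, although its plateau would be less well defined.

The recordings should therefore show three strains brightening at around 10 nM and nearing saturation by roughly 30–100 nM, while the fourth stays near baseline at 10 nM, responds substantially around 100 nM and is mostly on at 256 nM. Fluorescence should emerge after a lag of roughly tens of minutes to a couple of hours, with later, more variable onset near each strain's threshold. Buffer-treated cells should remain dim, and the less sensitive type should show a dose-response curve shifted about tenfold to the right.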